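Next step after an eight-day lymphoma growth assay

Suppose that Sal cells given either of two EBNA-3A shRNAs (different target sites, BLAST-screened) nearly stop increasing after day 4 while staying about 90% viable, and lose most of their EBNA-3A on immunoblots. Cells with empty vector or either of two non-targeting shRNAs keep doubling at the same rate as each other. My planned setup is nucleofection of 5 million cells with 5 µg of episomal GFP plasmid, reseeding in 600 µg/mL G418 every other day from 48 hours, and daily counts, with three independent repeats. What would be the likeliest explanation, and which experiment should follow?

The obvious reading is that Sal cells need EBNA-3A to keep proliferating. Numbers level off while about 90% of cells remain viable, which points to cell-cycle arrest more than to death. The delay until day 4 fits the time needed to deplete the protein and enrich for transfected cells.

This reading would fail if the hairpins stopped growth by silencing cellular genes or through general toxicity. However, the two target different sequences, so they would have to hit growth-controlling genes independently and produce the same phenotype by coincidence. BLAST screening does not exclude short seed matches, but agreement between the hairpins, together with confirmed protein loss, makes that explanation unlikely. Both non-targeting hairpins grow like empty vector, which argues against toxicity from hairpin expression, and all groups share the nucleofection and G418 selection.

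The next experiment should locate the arrest. At about days 4 and 6, give knockdown and control cultures a short EdU pulse, then measure incorporation and DNA content by flow cytometry in live, GFP-positive singlets across three repeats. A G1 block would appear as fewer EdU-positive cells and a larger 2N population. Parallel immunoblots for p21, p53 and phosphorylated Rb would begin to identify the pathway.

The straightforward explanation holds: loss of EBNA-3A most likely arrests proliferation, and cell-cycle analysis is the right next step.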